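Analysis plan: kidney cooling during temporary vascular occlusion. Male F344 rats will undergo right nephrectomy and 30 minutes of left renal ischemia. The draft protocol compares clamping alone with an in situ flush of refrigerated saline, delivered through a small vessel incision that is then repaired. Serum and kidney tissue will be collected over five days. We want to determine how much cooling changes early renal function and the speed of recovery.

Design. The draft confounds temperature with fluid and surgery. Cold saline can cause greater, more persistent injury than this mild warm insult, so it cannot represent protection. We will randomize rats to sham, clamp alone, incision and repair without flushing, and four flush groups: saline or histidine-tryptophan-ketoglutarate (HTK) preservation solution, each at 4 or 15 °C. All ischemic groups receive 30 minutes.

Outcomes. Creatinine and urea will be measured at baseline and on days 1, 3 and 5. Separate cohorts will supply necrosis scores on those postoperative days.

Comparisons. The primary contrast is day 1 creatinine after 4 °C saline versus clamping alone. We will also test fluid, temperature and their interaction. We expect similar harm from saline at both temperatures and less from HTK, especially at 4 °C. Because support is limited and findings vary between laboratories, all tests will be two-sided.

Sample size. A pilot will check the direction and estimate the difference, d, and standard deviation, s. For 80% power at α = 0.05, each group needs about 16(s/d)² + 1 rats, plus losses.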